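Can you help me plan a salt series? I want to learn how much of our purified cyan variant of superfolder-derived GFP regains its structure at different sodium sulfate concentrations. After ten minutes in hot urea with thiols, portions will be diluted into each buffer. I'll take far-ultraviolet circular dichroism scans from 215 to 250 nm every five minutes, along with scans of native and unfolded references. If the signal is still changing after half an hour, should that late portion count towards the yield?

Yes, count it. Your scans measure secondary structure, so late movement towards the native spectrum means that more structure is forming.

I would answer differently for a yield based on brightness. Superfolder-derived GFP and its colour variants, cyan included, emerge from hot urea and thiols with a slow fluorescence phase, usually around 10–20% of the total regained. It runs at each protein's maturation rate and probably reflects the chromophore becoming fluorescent. There you would time the recovery of a dithionite-reduced portion and set aside a distinct phase that matched it. Your measurement doesn't wait on that chemistry, so the standard calculation applies.

Subtract the matching buffer spectrum from each scan and normalise for protein concentration. Choose a wavelength, such as 220 nm, where the references are well separated. Calculate the fraction of structure recovered as (θ − θU)/(θN − θU), where θ is your sample's ellipticity and θU and θN are the unfolded and native values.

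Follow that fraction until it levels off. Plot the full plateau value against sulfate concentration, and report it as your refolding yield.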